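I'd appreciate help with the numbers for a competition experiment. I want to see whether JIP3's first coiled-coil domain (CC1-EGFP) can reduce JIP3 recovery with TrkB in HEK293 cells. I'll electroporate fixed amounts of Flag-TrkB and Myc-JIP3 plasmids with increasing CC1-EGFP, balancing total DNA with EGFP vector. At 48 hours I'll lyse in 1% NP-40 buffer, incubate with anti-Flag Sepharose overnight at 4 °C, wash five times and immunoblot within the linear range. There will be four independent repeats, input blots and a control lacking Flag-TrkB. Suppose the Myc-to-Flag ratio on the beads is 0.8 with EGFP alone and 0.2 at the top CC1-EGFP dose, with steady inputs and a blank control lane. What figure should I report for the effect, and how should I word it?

The Myc-to-Flag ratio measures JIP3 recovered per unit of captured TrkB. Dividing 0.2 by 0.8 gives 0.25, so recovery at the top dose is a quarter of control. The raw ratios depend on the two antibodies and are not binding stoichiometries, but that scaling cancels when lanes on the same blot are compared.

One possible concern is that the extra plasmid suppresses expression of the partners, or that the signal reflects sticking to beads. Either would need to be large to produce a fourfold change. Steady inputs, balanced DNA, normalisation to captured Flag and the blank control lane leave little room for these explanations.

Overexpression could also promote an association that is weak at natural protein levels, and some exchange could occur in the lysate overnight. That would matter for a claim about endogenous complexes in neurons. The question here, however, is whether CC1 can reduce JIP3 recovery with TrkB in transfected HEK293 cells, which the experiment measures directly. Likewise, CC1 might occupy TrkB or bind JIP3 itself, but either route gives a real reduction in recovery. These points limit the mechanistic wording without altering the figure.

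The figure to report is a 75% reduction, equivalently fourfold lower recovery. It should be calculated against the EGFP control within each repeat and given with its confidence interval and the full dose series. Suitable wording is: "In HEK293 cells co-expressing Flag-TrkB and Myc-JIP3, the highest dose of CC1-EGFP reduced Myc-JIP3 co-immunoprecipitation, normalised to recovered Flag-TrkB, by 75% relative to EGFP alone (ratio 0.2 versus 0.8; four independent experiments), with unchanged input levels. This is consistent with CC1 competing with full-length JIP3 for association with TrkB."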